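Dear student,

Tagging two yeast enzymes is meant to let us follow both in one cell. With the arginine synthesis proteins Arg2 and Arg5,6, either C-terminal tag is tolerated, but the pair can stop growth without arginine, possibly by loosening an enzyme assembly. Rich medium conceals this.

Likewise, the human TRPM2 channel reaches the cell surface with three HA epitopes on its tail, yet barely responds to peroxide, probably because the neighbouring gating domain is disturbed. In each case, things look healthy while the tag spoils a function.

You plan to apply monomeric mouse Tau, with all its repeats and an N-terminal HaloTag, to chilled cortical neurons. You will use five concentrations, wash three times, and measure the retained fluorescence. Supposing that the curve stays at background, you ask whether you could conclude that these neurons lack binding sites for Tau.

Your ligand also carries cargo that could get in its way. Its complete repeats reassure you as surface delivery does for the channel, while binding, like gating or arginine synthesis, may be lost. Unlike in the yeast, one tag could suffice, and you would blame the neurons for the probe's failure.

The similarly bulky APEX2, on Tau's N-terminus, abolishes detectable binding to neuroblastoma cells, apparently by shielding a binding region. For your tag and cells that remains a suspicion, so build the C-terminal version. Compare both with free HaloTag at matched doses around 200 nM, for 30 minutes at 4 °C. If only one is flat, suspect its tag. If both are, test untagged Tau before concluding anything.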